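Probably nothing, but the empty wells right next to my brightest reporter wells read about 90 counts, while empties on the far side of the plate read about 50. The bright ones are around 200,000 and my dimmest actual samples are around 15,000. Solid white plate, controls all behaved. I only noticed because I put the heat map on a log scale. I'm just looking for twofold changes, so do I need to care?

No, you're fine. The extra 40 counts are most likely light leaking from the bright wells, and that works out to about 0.02% crosstalk, which is normal for a solid white plate.

It would add less than 0.3% to your dimmest sample. Even if that sample were surrounded by bright wells, the error would be about 2% at most, nowhere near a twofold change. The log scale makes it stand out because 50 to 90 gets the same color step as 50,000 to 90,000.

Keep your layout and analyze the data as planned. If you subtract a background, use blanks away from the brightest wells, though either value will give you the same conclusions.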